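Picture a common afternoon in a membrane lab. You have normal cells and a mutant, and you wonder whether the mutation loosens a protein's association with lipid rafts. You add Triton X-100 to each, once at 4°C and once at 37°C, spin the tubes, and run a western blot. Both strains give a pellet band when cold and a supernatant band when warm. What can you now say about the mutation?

You can say surprisingly little. Imagine comparing two people's grip by handing them first a pencil and then a piano. Both hold one and drop the other. Likewise, weak association can survive cold detergent, while strong association fails in warm detergent.

You need a challenge in between, where normal association barely holds. Find it by extracting normal cells at several temperatures and seeing where the protein starts to dissolve. Try around 20°C first, but the support for that number is slim, so trust your pilot.

Now lock in that temperature and a ten-minute incubation in 1% Triton. Equilibrate the buffer and use a controlled block, because small drifts matter here. Run both strains at all three temperatures, with at least three independent cultures each and cytosolic GFP to check lysis. Subtract background, divide pellet signal by soluble signal, and apply Welch's t-test at the middle temperature.

If the mutant's ratio falls only there, its association is weakened but still present. Remember, though, that detergent resistance is only a proxy for rafts in living cells.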